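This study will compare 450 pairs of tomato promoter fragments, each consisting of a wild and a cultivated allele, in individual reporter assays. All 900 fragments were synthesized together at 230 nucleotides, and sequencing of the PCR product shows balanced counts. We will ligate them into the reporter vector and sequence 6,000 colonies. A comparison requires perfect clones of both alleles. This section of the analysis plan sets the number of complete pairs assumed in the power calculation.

We will first sequence plasmids scraped from spare plates bearing far more than 6,000 colonies. Cloning can deplete alleles beyond the reach of extra picking, making PCR counts a best case.

Each allele's recovery probability is 1 − (1 − u·p·q)^6000, with p its plate frequency (zero if undetected), u the usable fraction of pilot picks, and q their perfect fraction. Multiplying within pairs and summing approximates the number of complete pairs.

Because losses vary unpredictably, we will meanwhile allow for recovering half the alleles, leaving a quarter of the pairs if losses are independent.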